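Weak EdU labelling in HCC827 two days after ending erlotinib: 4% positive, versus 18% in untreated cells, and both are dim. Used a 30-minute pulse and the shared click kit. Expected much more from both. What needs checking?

Suspect the click reaction first, since both samples are dim. In shared kits, the usual culprit is oxidised ascorbate buffer additive. Make it fresh, mix the cocktail in the specified order and use it within 15 minutes.

Next, check labelling. Give subconfluent untreated cells 10 µM EdU for 30 minutes or two hours, then stain each with old and fresh additive, including a no-EdU control. Rescue by fresh additive implicates the kit, while improvement only with time suggests low incorporation. If everything stays dim, check permeabilisation (0.5% Triton X-100 for 20 minutes for imaging), then replace the EdU and dye azide.

The drop after erlotinib may well be real, as arrest can outlast washout. Once controls are bright, sample one, two, four and seven days after withdrawal.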